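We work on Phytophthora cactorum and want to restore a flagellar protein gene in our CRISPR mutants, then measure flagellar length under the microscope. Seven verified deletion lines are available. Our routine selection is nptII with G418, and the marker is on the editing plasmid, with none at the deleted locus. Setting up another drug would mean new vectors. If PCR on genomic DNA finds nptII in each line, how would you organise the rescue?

Choose your recipient by whether it grows on G418 and transcribes nptII. Genomic PCR detects the DNA even when the marker has stopped working, so it could send you off to build vectors needlessly. In Phytophthora sojae P7063, an Avr1b-1 knock-out that has lost resistance and detectable transcript can be selected anew with fresh nptII despite remaining PCR-positive. A weakly resistant one with transcript gives false positives in large numbers. How well this extends to other species isn't established, so treat it as something to try in P. cactorum, with step 5 as the test.

1. Maintain all seven lines through subcultures without the drug. In P. sojae some lines hold on to partial resistance, so it pays to have a choice.
2. Challenge them with G418, including wild type and a resistant transformant. P. sojae is tested and selected at 50 μg/ml, but use the concentration that already works for your strain. Even marginal growth rules a line out.
3. Assay nptII transcript by RT-PCR, with actin to check the cDNA and the resistant transformant as a positive control. Keep only fully sensitive lines with no detectable transcript.
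4. Make the rescue gene differ synonymously at the original guide sites, to protect it from any persisting Cas9 and guide. Transform it in with fresh nptII plasmid and select on G418. PEG treatment of protoplasts works in P. sojae.
5. Handle a portion of the same protoplast preparation identically but omit plasmid, and put it on G418. Reuse is supported if colonies arise only where you added plasmid.
6. Purify and genotype the candidates, because a resistant colony may lack the intended change. Verify that the flagellar gene is expressed.

If none of the seven offers a clean background, set up a second marker. If one does, stay with G418 and take its verified transformants to the microscope.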